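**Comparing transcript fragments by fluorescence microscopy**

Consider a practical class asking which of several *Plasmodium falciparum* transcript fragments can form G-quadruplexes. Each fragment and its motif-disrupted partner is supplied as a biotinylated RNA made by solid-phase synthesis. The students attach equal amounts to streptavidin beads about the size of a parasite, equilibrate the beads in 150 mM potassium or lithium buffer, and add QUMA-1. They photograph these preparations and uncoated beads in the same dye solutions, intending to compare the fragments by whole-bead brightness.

Whether the brightness of an entire object can be assigned to RNA depends on what else the object contains. A fixed malaria parasite contains a genome, and much of its QUMA-1 fluorescence appears to arise from nuclear DNA despite the dye's RNA selectivity in human cells. Such specimens require DNase and RNase controls. Here the only nucleic acid is RNA from solid-phase synthesis. Its parasite-derived sequence brings no DNA with it, so whole-bead measurement is appropriate without nuclease treatment.

Begin by selecting images taken with identical illumination, exposure and gain. Exclude beads that overlap or lie out of focus. If any preparation saturates the camera, photograph the whole set again at a shorter exposure.

Next, outline the beads in the bright-field image, so that dim beads are as likely to be counted as bright ones. Transfer the outlines to the fluorescence image and record the mean intensity within each.

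Correct for the light contributed by the support and free dye, using uncoated beads in the matching salt:

RNA-dependent signal = coated-bead intensity − mean uncoated-bead intensity.

Average the corrected values within each preparation. Treat independently prepared tubes as the replicates, because beads from one tube share the same loading and handling.

Then make two comparisons for every fragment. Set its signal in potassium against its signal in lithium, which supports quadruplex folding poorly. Also set it against its disrupted partner in potassium. A fragment that is brighter in both comparisons shows the dependence on salt and motif expected of an RNA G-quadruplex. One that shows neither difference has given no such evidence.

Finally, report the corrected intensities as RNA-dependent QUMA-1 fluorescence and list the fragments that pass both comparisons. The conclusion concerns their capacity to fold in these buffers, and it does not measure their folding in living parasites.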